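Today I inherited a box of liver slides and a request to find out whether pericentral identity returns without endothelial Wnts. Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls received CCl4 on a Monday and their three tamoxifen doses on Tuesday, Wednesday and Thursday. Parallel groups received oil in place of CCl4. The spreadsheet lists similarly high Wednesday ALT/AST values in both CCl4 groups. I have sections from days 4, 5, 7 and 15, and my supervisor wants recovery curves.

Before drawing curves, I should ask whether both groups had something to recover from. Mice that lose endothelial Wls ahead of a single CCl4 dose can escape detectable damage, even with some Cyp2e1 staining left. That would concern me with a constitutive driver or with tamoxifen given weeks earlier.

Here, tamoxifen began the day after dosing. Wls was intact when the livers met the CCl4, and Wednesday's enzymes show comparable day 2 injury. I can go ahead with the ordinary comparison.

First, I will have the slides coded so that I score them blind. On the day 4 sections, I will record necrosis and perivenous F4/80-positive cells as the usual histological support for the serum values.

Second, I will measure the glutamine synthetase, Cyp2e1 and E-cadherin domains on days 5, 7 and 15. I will use consistent thresholds, sample several central veins per animal and average them, so that each mouse contributes one value per marker.

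Third, I will plot each genotype alongside its own oil group. Deletion shrinks the pericentral domains without any toxicant, so I will not count missing markers as additional cell death.

Fourth, I will compare the genotypes over time. Controls should look nearly normal after a week. E-cadherin beside the central vein on day 5 is part of normal healing, so the late sections carry the most weight. If the day 15 mutants still have perivenous E-cadherin, little glutamine synthetase and a narrow Cyp2e1 band, I will report that restoring zonation requires endothelial Wnt secretion.

Finally, I will put the ALT/AST values beside the curves and describe the source simply as endothelium, since Cdh5-CreERT2 acts in both sinusoids and central veins. The experiment needs no redesign, and I can start scoring tomorrow.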